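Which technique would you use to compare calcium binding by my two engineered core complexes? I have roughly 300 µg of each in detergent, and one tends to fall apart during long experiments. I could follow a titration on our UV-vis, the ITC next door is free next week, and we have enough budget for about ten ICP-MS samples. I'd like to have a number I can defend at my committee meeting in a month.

I would use the UV-vis titration, provided calcium shifts the Qy band in both complexes. It is quick enough for the fragile one and leaves material for replicates. ITC could consume most of each sample in one run, with an hour or more of stirring, while ICP-MS gives calcium content rather than affinity.

First, check on a small aliquot that a chelator shifts the band to the blue and that calcium restores it. This also tells you how long equilibration takes. Then work at a peak absorbance of about 0.2 in a microcuvette, which should take roughly 10 µg per 0.5 mL. Use identical detergent, salt and temperature for both complexes, in a phosphate-free buffer such as 20 mM MOPS at pH 7.2.

Run a broad range finder from about 10 nM to 10 mM free calcium, then three titrations of 10 to 12 points around the midpoint. At low concentrations, contamination and binding by the protein matter, so buffer free calcium with EGTA below about 1 µM, or HEDTA or NTA above that, and calculate it with MaxChelator. For the fragile complex, minimize time without calcium and watch for growth near 780 or 820 nm. If it deteriorates, use a fresh small aliquot for each point.

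Fit the dilution-corrected absorbance difference across the band, and report the midpoint as an apparent affinity with a confidence interval and Hill coefficient. It is apparent because you are following a spectral response to multiple sites.

Keep ICP-MS for stoichiometry, or as the fallback if either complex shows no shift. Ten samples would cover three rapidly desalted aliquots of each, three matched buffer blanks and a spiked control. Ask the facility about its calcium background first, because 30 µg of complex will carry only tens of nanograms.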